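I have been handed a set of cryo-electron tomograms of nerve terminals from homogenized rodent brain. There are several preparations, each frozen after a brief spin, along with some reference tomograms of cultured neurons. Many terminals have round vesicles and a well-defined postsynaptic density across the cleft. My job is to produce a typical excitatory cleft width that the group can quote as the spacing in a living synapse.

The usual approach would be to average every junction with a good density, but a good density does not guarantee native spacing. Where only an open patch of postsynaptic membrane remains attached, the cleft can be about 30% wider, roughly 40 nm against an intact 31 nm. Terminals facing a sealed postsynaptic compartment tend to stay near the intact width.

So before measuring anything, I will follow each postsynaptic membrane through the volume and label it sealed, open or uncertain. I will report those groups separately and calculate open minus sealed within each preparation. The sealed terminals make a useful internal control because they share the same tissue, buffer and imaging conditions.

Next I will compare the sealed group with our cultured synapses, using identical landmarks. If they agree, the sealed value is the one to quote. If both isolated groups disagree with the cultures, I need to examine buffers, tissue source and measurement settings.

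Evidence for the widening is limited, and it may depend on the protocol, so I will see whether it repeats across our preparations.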